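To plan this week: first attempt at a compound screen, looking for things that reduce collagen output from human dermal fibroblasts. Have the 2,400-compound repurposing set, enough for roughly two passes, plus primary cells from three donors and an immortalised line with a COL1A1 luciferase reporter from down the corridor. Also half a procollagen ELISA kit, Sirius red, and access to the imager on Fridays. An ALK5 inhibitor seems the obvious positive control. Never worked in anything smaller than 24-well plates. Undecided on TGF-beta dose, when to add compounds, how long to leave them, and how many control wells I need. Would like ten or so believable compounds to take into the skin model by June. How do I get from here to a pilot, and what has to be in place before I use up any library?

Screen by imaging deposited collagen I in primary cells. The reporter reads transcription, so it can miss compounds acting on collagen folding or secretion. Before touching the library:

1. Practise in 96-well plates, then borrow a dispenser and try 2,000 cells per well in imaging 384s.
2. Titrate TGF-beta (0.1 to 10 ng/mL, 0.5% serum, with ascorbate and Ficoll to aid deposition) at 48 and 96 hours, choosing about 80% of maximal induction. Fix and immunostain unpermeabilised for Fridays.
3. Add compounds an hour before TGF-beta, with 32 DMSO, 16 ALK5 inhibitor and 16 unstimulated wells per plate.
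4. Aim for Z′ above 0.5 on three separate days, and titrate the ALK5 inhibitor to check that partial inhibition shows.

Pilot 320 compounds at 5 µM in one donor, counting nuclei for toxicity, then finish one pass. Save the remainder for dose responses in all three donors. Use the reporter to classify hits, keeping those that leave it unchanged. Keep the ELISA for finalists.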